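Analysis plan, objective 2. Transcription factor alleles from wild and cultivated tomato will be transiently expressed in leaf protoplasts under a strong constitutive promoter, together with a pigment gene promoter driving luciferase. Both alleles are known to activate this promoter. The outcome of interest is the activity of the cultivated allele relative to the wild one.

A single next-day reading could falsely declare the alleles equivalent, because a saturated response lets the weaker activator catch up. We will therefore harvest at about 9 hours, with a twofold effector dilution series at 24 hours as support, holding reporter and total DNA constant. Within each condition, we will calculate induction over empty vector and then the cultivated-to-wild ratio. Only conditions with comparable protein, where both responses exceed baseline and are still rising, will count. The timing is unvalidated in protoplasts and will be shifted if the responses are too weak or already flat.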